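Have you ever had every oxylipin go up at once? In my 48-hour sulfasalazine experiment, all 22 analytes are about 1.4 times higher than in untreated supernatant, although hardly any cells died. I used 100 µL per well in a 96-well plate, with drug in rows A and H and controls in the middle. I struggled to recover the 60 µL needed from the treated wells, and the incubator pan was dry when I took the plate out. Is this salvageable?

This is almost certainly evaporation. Your treated wells were on the edge of the plate in a dry incubator, and shrinking from 100 µL to about 70 µL would concentrate everything 1.4 times. That also explains the difficult recovery.

To confirm it, measure sodium or osmolality in leftover treated and control supernatant. A matching 1.4-fold difference would account for the whole result. Internal standards added at extraction won't correct for it.

You can divide by that measured ratio for an exploratory look, which will probably show little drug effect. I wouldn't report it, because treatment is confounded with position, and those cells also experienced rising salt and drug concentrations.

For the repeat:

- Use the inner 60 wells and fill the perimeter with 200 µL of sterile PBS.
- Intersperse treated and vehicle wells, and include cell-free medium with and without drug.
- Use 150 to 200 µL per well if your sensitivity allows.
- Refill the pan, and check recovered volumes at harvest.

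If you were aiming for ferroptosis, run a sulfasalazine dose response first, roughly 0.1 to 1 mM with and without 1 µM ferrostatin-1, since this dose barely killed anything.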